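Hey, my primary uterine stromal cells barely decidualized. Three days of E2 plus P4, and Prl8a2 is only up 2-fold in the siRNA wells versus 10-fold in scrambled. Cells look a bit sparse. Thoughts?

Your scrambled wells induced 10-fold, so the hormones are working. My first bet is that the siRNA wells lost cells, since sparse stromal cells decidualize poorly. That could be toxicity from that siRNA or a real need for your gene in survival or proliferation. The other possibility is the result you were after, a direct requirement for differentiation.

Count nuclei in siRNA, scrambled and untransfected wells when you add hormones and again on day 3. If both transfected groups are sparse, reduce the lipid and change the medium after about six hours. If only the knockdown is sparse, drop to about 10 nM siRNA and try two independent siRNAs. The same loss with both suggests a real growth or survival effect.

For the repeat, transfect at about 70% confluence and start hormones 24 hours later on nearly confluent cells, using 10 nM E2 and 1 µM P4 in 2% charcoal-stripped serum. Include a scrambled well seeded thinly to match the knockdown, and compare each condition with its own vehicle control. Confirm knockdown on day 3, and measure Alpl or Bmp2 too.

If Prl8a2 stays low at matched density with both siRNAs, you probably have a real phenotype. If induction is weak throughout, add 0.5 mM 8-bromo-cAMP, keeping in mind that it could bypass your gene.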